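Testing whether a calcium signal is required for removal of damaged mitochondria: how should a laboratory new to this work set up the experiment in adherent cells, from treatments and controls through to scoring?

I would use HeLa or RPE1 cells stably expressing Parkin and the mitophagy reporter mt-Keima, and ask whether chelating intracellular calcium prevents mitochondrial delivery to lysosomes. Seed glass-bottom plates to reach 60 to 70% confluence, and establish a reliable response before adding inhibitors.

Load 5 µM BAPTA-AM for 30 minutes, wash, then add 1 µM each of oligomycin and antimycin A. CCCP at 10 µM also works, but disturbs lysosomal pH. Run damaged and undamaged cells with and without BAPTA-AM, matching DMSO throughout. Include 100 nM bafilomycin A1 to confirm that the signal depends on acidic lysosomes. In spare wells, check depolarisation with 20 nM TMRE, and use Fluo-4 to see whether damage raises calcium and BAPTA suppresses it.

The customary 10 µM BAPTA-AM can stall general autophagy, mimicking a mitophagy-specific block. The usable dose may vary, so first test 2.5, 5 and 10 µM in damaged and undamaged cells. Blot for LC3-II with and without 200 nM bafilomycin for two hours, and choose a dose where the difference (the flux) stays close to vehicle.

Image live at 0, 3 and 6 hours, exciting near 440 and 560 nm, because fixation destroys Keima's pH readout. Score the acidic fraction of mitochondrial area with fixed thresholds, blinded, in about 100 cells per condition. Record cell loss, and treat three independent experiments as your replicates. Without Keima, score loss of HSP60 staining at 24 hours, although BAPTA toxicity becomes more troublesome.

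If clearance falls, check Parkin recruitment at one to two hours to locate the block. BAPTA has calcium-independent effects, so confirm with a low-affinity analogue as a negative control, or with a genetic buffer such as parvalbumin.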